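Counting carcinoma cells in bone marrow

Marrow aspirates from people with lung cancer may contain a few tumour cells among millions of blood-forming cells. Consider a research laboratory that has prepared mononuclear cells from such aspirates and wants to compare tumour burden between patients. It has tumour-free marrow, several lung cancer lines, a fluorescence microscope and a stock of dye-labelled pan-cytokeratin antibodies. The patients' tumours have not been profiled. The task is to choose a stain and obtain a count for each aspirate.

When cytokeratin abundance is unknown, design the stain for faint cells. Pooled direct conjugates cover many isoforms, yet may leave roughly nine tenths of weakly expressing cells undetected because each cell binds too little dye. Differences in expression then look like differences in burden. Indirect staining increases brightness by placing several labelled secondary antibodies on each primary.

Plan the subclasses first. Pair mouse IgG1 cytokeratin primaries with an IgG1-specific secondary and an IgG2a CD45 antibody. An IgG1 CD45 clone such as J33, or an unrestricted anti-mouse secondary, would make leukocytes fluoresce in the cytokeratin channel.

1. Attach the cells to slides, then fix and permeabilise them.
2. Prepare PBS containing 1% BSA, 0.05% Tween 20 and Fc receptor block for all staining, and work at room temperature.
3. Apply unconjugated AE1, AE3 and CK3-6H5 for 30 minutes, initially at 5 µg/mL.
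4. After three washes, apply Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE clone 5B1 (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes.
5. After three more washes, image and score nucleated cells that show cytokeratin and lack CD45.

Use the faintest relevant line, tumour-free marrow and a slide without cytokeratin primaries to choose concentrations, exposures and cut-offs. Then prepare replicate marrow samples containing about 10, 100 and 1,000 cells of each line. Percentage recovery equals 100 × detected / spiked, and counts should rise linearly with input. Investigate low recovery by counting cells before staining and comparing direct with indirect staining on matched aliquots. This distinguishes physical loss from inadequate signal.

Amplification cannot restore cells lost in preparation or reveal those with no cytokeratin. Support for the protocol comes from cultured cells in blood, so its performance in marrow must be measured locally.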